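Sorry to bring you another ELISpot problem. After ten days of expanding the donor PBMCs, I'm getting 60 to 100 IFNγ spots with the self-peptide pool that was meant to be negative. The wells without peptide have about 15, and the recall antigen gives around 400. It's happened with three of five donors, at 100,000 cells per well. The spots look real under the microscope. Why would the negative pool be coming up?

My best bet is that the expansion has grown out T cells that really recognise something in that pool. Healthy donors carry self-reactive cells, and ten days with peptide and IL2 can make them detectable. Three of five donors would fit HLA restriction. This mainly applies if the pool was present during expansion. If it wasn't, I'd suspect the peptide preparation first.

Synthetic peptides can carry synthesis byproducts or traces of unrelated peptides, and a little recall peptide in the stock would readily trigger recall-expanded cells. The fix is a fresh, independent synthesis at over 95% purity. The other candidate is nonspecific stimulation of cells that are still activated. Wash and rest them for 24 to 48 hours without IL2, use about 1 µg/mL per peptide, and match the DMSO in your no-peptide wells, ideally at 0.1 to 0.2%.

To separate these, run one plate with two reactive donors and one nonreactive donor, using rested cells in triplicate. Compare matched DMSO, the current pool, a freshly made pool, small subpools and the recall antigen. If you have the cells, include unexpanded PBMCs at 250,000 per well and cultures expanded without the self pool. Plate the recall antigen last, well away from the negatives, to avoid carryover.

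If only the old pool responds, it is probably contaminated. If the response disappears with resting, or DMSO does the same thing, it is background. If it maps to one peptide and survives resynthesis, you have real recognition and can drop that peptide. A response found only in recall-expanded cultures points to recall peptide contamination or, less often, cross-reactivity.

If the pool remains troublesome, use matched DMSO as your formal negative, with an HIV peptide pool as an extra control for seronegative donors. Your recall responses are still well above background, so report them against the no-peptide wells and show the self pool separately rather than subtracting it.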